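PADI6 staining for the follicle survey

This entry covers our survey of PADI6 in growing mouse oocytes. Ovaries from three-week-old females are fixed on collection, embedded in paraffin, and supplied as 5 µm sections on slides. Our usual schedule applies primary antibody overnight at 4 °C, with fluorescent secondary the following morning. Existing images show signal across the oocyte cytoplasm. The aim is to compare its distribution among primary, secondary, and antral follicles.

1. Identify the preparation before scheduling. Lattice proteins can form a false cortical ring when whole, paraformaldehyde-fixed oocytes spend a night in primary antibody or wait in buffer beforehand. Such cells need a prompt one-hour stain at room temperature. This survey uses paraffin sections, with the interior cut open, so keep the usual schedule.

2. Dewax, rehydrate, and perform the antibody's normal antigen retrieval to make the epitopes accessible.

3. Block to reduce background, then apply primary overnight at 4 °C. Use a humid chamber so that the slides stay wet.

4. Wash, add secondary for an hour at room temperature, wash, and mount. Include a slide without primary to reveal nonspecific fluorescence.

5. Image all follicle classes at the same unsaturated settings so that they are comparable, and score the patterns as seen.

6. Revisit timing only if the project adds whole mounts. Accounts of the ring differ between laboratories, so check it then by comparing immediately stained oocytes with ones held overnight.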